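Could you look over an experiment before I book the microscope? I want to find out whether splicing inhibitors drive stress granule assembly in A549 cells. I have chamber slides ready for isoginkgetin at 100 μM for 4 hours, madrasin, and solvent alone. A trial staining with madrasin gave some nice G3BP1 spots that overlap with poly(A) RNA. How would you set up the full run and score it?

The usual plan counts spots in drug versus solvent, which can reverse the answer: lookalikes get counted, and suppression stays invisible without stress.

Duplicate every condition, adding arsenite (0.25 mM) to one set for its closing half hour. Expect granules in nearly all stressed solvent controls but few after isoginkgetin. Titrate, since the evidence rests mainly on one cell line.

Before scoring, compare your spots with arsenite granules for eIF3b, eIF4B and RPS6 enrichment, dissolution by cycloheximide, and prevention by ISRIB. Madrasin spots lack those proteins and withstand both drugs, so label them "stress-like granules".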